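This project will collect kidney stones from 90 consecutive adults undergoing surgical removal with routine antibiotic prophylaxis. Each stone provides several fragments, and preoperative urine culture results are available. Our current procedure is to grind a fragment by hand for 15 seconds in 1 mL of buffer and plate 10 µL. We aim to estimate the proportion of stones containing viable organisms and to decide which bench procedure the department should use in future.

The primary estimate will come from bead-beaten fragments, with hand grinding as a paired comparator. Our plating volume detects nothing below one colony, or 100 colony-forming units (CFU) per mL, and colonized stones can yield little more than this. Brief grinding probably leaves organisms inside coarse pieces and may miss roughly a quarter of positives. One short beating cycle appears to release enough additional cells to outweigh those it kills.

1. We will use spare fragments to find the shortest run that produces a slurry, starting from 15 seconds at about 8,000 rpm.
2. We will weigh two portions of each stone, match their masses and assign them randomly to the methods. Each will receive 1 mL of sterile 30% glycerol in phosphate-buffered saline.
3. One portion will be beaten once with metal beads in a reinforced tube, and the other ground as usual. Both methods will have processing blanks.
4. We will plate 10 µL each on blood and MacConkey agar and incubate at 37°C in 5% carbon dioxide for 48–72 hours. All growth will be identified, and CFU/mL calculated as colonies multiplied by 100.
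5. With b stones positive only by beating and c only by grinding, the gain among n stones will be (b − c)/n. We will apply the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, so six disagreements reach significance. Overall agreement will not guide the decision because it can conceal one-sided misses.
6. For each disagreement, we will check whether the positive portion was heavier and compare its isolates with blanks and urine cultures. A urine match will support true recovery, while an unmatched environmental organism will suggest contamination.

We will adopt beating if it shows a gain that mass and contamination do not explain. The anticipated advantage is provisional and could shrink with thorough grinding. The estimate will exclude anaerobes and some fastidious organisms, and will not establish postoperative infection risk.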